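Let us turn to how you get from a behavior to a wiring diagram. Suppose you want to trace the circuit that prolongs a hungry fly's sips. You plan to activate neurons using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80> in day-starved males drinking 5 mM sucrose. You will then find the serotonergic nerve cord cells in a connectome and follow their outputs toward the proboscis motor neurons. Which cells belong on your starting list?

Everything you trace depends on that list, and the cord cells alone make it too short. This line does lengthen sips in hungry males. However, it also labels a few lateral subesophageal neurons, called SEL, and posterior lateral protocerebral neurons, called PLP. Both groups are in the brain. Leave them out and you may well find a convincing route from cord to proboscis, with nothing to warn you that you skipped other candidates.

You might object that activating the brain portion of Trh-Gal4 shortens sips. It does, but a small subset need not behave like the whole. Notice, too, that the SEL cells occupy a position resembling that of sugar-responsive neurons. Whether they help prolong sips is still an open question.

So begin at the microscope. Take several flies of the behavioral genotype and image the tagged effector in brain and cord. Keep the settings fixed for the full driver, which shows that you can see brain cells, and for siblings lacking the effector, which show background. Write down every labeled group.

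Next, look for each group in the connectome and trace its outputs separately. These are candidate pathways, because neither a fluorescent cell nor a chain of synapses tells you what changed the behavior.

Before you commit to one pathway, try to shut off the leftover brain expression. Check that it has disappeared and that the cord looks as it did before. Then test the new flies and the original ones side by side, starved, each with and without light.

If the sips lengthen just as much, concentrate your tracing on the cord. If the effect drops or disappears while the original flies still respond, keep following SEL and PLP as well. Until you have that result, start your diagram from all three groups and attach the longer sips to the whole set.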